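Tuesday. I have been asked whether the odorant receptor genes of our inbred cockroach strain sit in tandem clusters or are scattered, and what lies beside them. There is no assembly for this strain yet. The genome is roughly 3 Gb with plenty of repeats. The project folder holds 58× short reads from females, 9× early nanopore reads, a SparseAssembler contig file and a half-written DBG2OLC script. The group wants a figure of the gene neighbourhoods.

A broken assembly would make clustered genes look scattered, so my answer depends on contiguity. That depends in turn on which contigs the script receives. They serve as anchors between nanopore reads, and multicopy anchors will confuse the overlaps.

So my first figure is contig depth versus length. I'll find the level where the long contigs lie, and keep only those exceeding 300 bp at around 0.5 to 1.5 times that level. I'm prepared to lose the bulk of the file.

It is tempting to rescue deep contigs with receptor hits, but collapsed paralogues are just the anchors that mislead. Those genes can still arrive on the long reads.

I'll use reads of at least 1 kb and `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1 LD 0`. I can't assume a benefit in cockroach, so I'll compare N50 and length against an all-contig run. Consensus with matching contigs, short-read polishing, BUSCO and mapping checks come before annotation.

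I'll confirm neighbours with spanning reads, and mark genes near contig ends as unresolved.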